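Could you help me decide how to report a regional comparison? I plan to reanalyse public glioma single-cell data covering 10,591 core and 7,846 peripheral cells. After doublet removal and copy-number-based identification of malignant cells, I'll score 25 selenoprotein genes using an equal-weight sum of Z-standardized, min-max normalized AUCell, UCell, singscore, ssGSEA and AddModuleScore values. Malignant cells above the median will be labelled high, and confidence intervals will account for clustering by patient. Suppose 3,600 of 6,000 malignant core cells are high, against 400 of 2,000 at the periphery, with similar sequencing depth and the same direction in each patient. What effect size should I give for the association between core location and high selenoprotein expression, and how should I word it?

Among malignant cells, 60% are high in the core (3,600 of 6,000) and 20% at the periphery (400 of 2,000). These are the right denominators, since the larger totals include non-malignant cells. The proportion ratio is 3.0, the difference is 40 percentage points, and the odds ratio is 6.0.

One risk is describing that odds ratio as "six times as likely". Because half of all the cells are high by construction, it is twice the proportion ratio here. Another is that sequencing depth or one dominant patient produces the contrast, but similar depth and a consistent direction across patients make either an unlikely explanation for so large a gap.

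Report the prevalence ratio of 3.0 with the absolute difference, using patient-clustered intervals for both. Suitable wording is: "Malignant cells in the core were three times as likely as those at the periphery to have a selenoprotein score above the pooled median (60% versus 20%; prevalence ratio 3.0, 95% CI X to Y; difference 40 percentage points, 95% CI X to Y), with the same direction in every patient." This describes how common high-scoring cells are and does not imply threefold higher expression.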